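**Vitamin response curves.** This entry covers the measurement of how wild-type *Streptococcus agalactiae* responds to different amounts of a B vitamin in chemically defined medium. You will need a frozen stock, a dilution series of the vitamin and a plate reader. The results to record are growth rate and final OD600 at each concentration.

1. Raise starters in Todd Hewitt only. One to three nights in defined medium can enrich mutants of FabT, which represses fatty acid synthesis.
2. Wash exponential cells twice in defined medium without sugar or the vitamin, to limit carryover.
3. Inoculate immediately at OD600 0.05 and fit after one or two doublings, so cells adjust with little opportunity for selection.
4. Sequence *fabT* from whole inocula and finished cultures, because selection can also act in the wells and its generality is uncertain. Mixed peaks indicate mutants, although variants under about 15–20% can go unnoticed.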